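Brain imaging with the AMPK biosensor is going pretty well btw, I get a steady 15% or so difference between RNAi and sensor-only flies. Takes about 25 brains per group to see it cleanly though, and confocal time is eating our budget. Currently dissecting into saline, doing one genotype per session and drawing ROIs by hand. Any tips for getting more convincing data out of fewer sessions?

The biggest gain is to image both genotypes in every session, alternating and coded. At present, day-to-day variation is mixed up with genotype, which could be hiding part of your effect or creating it. Try five or six brains of each per session for three sessions, mounted several to a dish with fixed settings, and analyse with session as a block and brain as the replicate.

I'd also replace sensor-only flies with sensor plus a driven hairpin with no fly target, in the same background and landing site. Use luciferase, since a GFP hairpin could silence the sensor. Driving any hairpin in neurons may raise phospho-AMPK. Whether a biosensor picks that up is uncertain, so check that your 15% holds against this control. It also matches the UAS count, since a second transgene can lower sensor expression and shift the readout. Plot your existing readings against brightness to check.

Next, standardise the dissection, because AMPK responds to energy stress within minutes. Use saline containing sugars (typically 5 to 10 mM each of glucose and trehalose), fix the interval to imaging at about ten minutes, and match age, sex and time of day. Stagger dissections with a colleague so you only pay for imaging.

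Take a few planes through one defined region, and replace hand-drawn ROIs with a Fiji macro that subtracts background and thresholds on an activity-independent or summed signal. Try it on your existing images first, since that's free. Finally, give a few brains oligomycin and 2-deoxyglucose to show how 15% compares with the sensor's full response.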